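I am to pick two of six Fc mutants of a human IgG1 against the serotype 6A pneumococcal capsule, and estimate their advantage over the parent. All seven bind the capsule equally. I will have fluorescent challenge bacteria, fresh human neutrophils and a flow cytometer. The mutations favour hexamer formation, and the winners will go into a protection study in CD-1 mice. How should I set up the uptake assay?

My first thought is that tighter binding could masquerade as a better Fc, but binding is equal, so I can drop that.

What I am really measuring is how well each variant recruits a host system, and I get to choose which host supplies it. If the unmodified molecule recruits one host's version badly, any improvement looks enormous there. In a host where the original already works, much of that margin can vanish.

The system here is complement, and by habit I would take it from human serum. Yet a wild-type anti-capsular IgG1 can be almost silent in human serum while promoting uptake in mouse serum and protecting mice. The complement source is probably why, though this is known for only one antibody family. I could promise a margin of more than twentyfold and find that roughly tripling the parent's dose closes it.

So CD-1 serum goes into the selection itself. Mouse complement has a reputation for weakness, but 2.5% serum works with human neutrophils. I will run it beside 2.5% human serum depleted of IgG and IgM, titrating all seven antibodies twofold from 8 µg/mL. Bacteria get 20 minutes of opsonization at 37°C, then 30 minutes of shaking with one neutrophil per ten bacteria. Each serum gets its own control, heated at 56°C for 30 minutes, with every candidate. I will choose the two mutants and estimate their advantage from the mouse curves.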